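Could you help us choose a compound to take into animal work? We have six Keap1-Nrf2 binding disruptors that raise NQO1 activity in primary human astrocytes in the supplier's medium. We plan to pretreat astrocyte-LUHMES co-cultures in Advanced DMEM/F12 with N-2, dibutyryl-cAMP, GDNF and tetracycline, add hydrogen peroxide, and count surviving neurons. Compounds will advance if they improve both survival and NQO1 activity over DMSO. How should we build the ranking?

Settle the medium first, because your rule could reject six good compounds. Advanced DMEM/F12-based medium can raise astrocytic Nrf2 so far that Keap1-directed drugs add nothing. Expect NQO1 at about the DMSO level or slightly below it. Normalizing to DMSO hides the elevated baseline, and more wells will not help.

1. Seed astrocytes alone at co-culture density in the supplier's medium, your LUHMES medium and Neurobasal/B-27. Match the duration of the planned screen.
2. Treat each with DMSO or 10 nM CDDO-Me for about 30 hours. Measure NQO1, diluting any lysate that exceeds the linear range.
3. Calculate B as DMSO activity in each medium divided by DMSO activity in the supplier's medium. Calculate F as treated divided by DMSO within each medium. With a fixed ceiling, F is roughly the supplier's-medium F divided by B. High B and F near 1 suggest saturation.
4. Confirm that Nrf2 siRNA abolishes the baseline increase and non-targeting siRNA leaves it, since other pathways also regulate NQO1.
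5. If the response is saturated, replace the base, choosing one with B near 1 and intact F. The responsible ingredient is unknown, and the rise needs neither cAMP nor GDNF. Neurobasal/B-27 has the best support, though only in astrocytes alone with 20 mM added KCl.
6. Pilot the co-culture in that medium. Confirm LUHMES differentiation and NQO1 induction, establish a peroxide dose giving partial neuronal loss, and size the screen from the pilot's effects and variances.
7. Rank compounds by survival gain over DMSO, using NQO1 induction as evidence of pathway engagement.

Your original medium might also protect the control neurons through astrocytic Nrf2, compressing the survival differences. That possibility is untested. The medium effect itself rests on limited NQO1 evidence from one astrocyte source, so let your own pilot decide.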